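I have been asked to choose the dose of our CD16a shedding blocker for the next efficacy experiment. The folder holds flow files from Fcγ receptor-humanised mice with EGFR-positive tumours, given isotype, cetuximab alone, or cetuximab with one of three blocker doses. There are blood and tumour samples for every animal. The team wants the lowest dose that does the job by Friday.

My choice depends on which cells report blockade. Ranking doses by tumour CD16a could make me discard a good one, because an effective combination can lower it on infiltrating NK cells and macrophages, probably through processes besides cleavage.

I'll use the percentage of blood NK cells that are CD16a⁺. Once I've confirmed that cetuximab pulls it below isotype, I'll calculate each dose's rescue from group means:

(combination − cetuximab) / (isotype − cetuximab).

I'll propose the lowest dose approaching 1. Evidence for this readout is limited, so I'll confirm that dose in a pilot.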